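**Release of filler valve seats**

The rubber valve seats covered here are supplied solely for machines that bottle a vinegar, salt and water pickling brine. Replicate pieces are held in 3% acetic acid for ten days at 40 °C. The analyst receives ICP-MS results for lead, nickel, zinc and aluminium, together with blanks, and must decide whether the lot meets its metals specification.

Metal release from elastomers depends on the liquid, and 50% ethanol can extract far more lead or nickel than acid does. Dairy or alcoholic service therefore requires both simulants.

1. Use the acid results as they stand. These seats touch only acidic, aqueous brine, which acetic acid represents, so no ethanol run is needed.
2. Check the blanks and repeat borderline measurements, since contamination or scatter could change the decision.
3. Release the lot if each element meets its limit, recording the intended use so that the certificate's scope is clear.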